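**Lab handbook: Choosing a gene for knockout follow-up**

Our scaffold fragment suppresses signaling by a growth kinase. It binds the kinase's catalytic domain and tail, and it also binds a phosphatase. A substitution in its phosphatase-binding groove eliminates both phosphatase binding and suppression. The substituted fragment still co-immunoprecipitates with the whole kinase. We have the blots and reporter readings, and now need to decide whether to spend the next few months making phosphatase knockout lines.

A quick approval would treat the phosphatase as the established cause, although the substitution may also have broken a kinase contact. Either contact might sustain the pull-down alone. Complete these steps before committing, giving priority to the first.

1. **Test the kinase contacts individually.** Compare original and substituted fragments against whole kinase, kinase lacking the tail site and kinase lacking the catalytic-domain site. Check inputs and include a tag-only control. If the original binds a deletion that the mutant cannot, the whole kinase was hiding a defect. If neither binds, that deletion cannot tell you about selectivity.
2. **Use the fragment from the reporter assay.** A substitution that is harmless in an isolated domain can disturb binding in a longer construct.
3. **Disable each kinase contact in turn and measure suppression.** This shows whether the surviving contact matters. Suppression without the tail contact does not prove phosphatase sequestration, since the other contact remains.
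4. **Measure binding and suppression for scaffold truncations.** A piece that suppresses without binding phosphatase argues against simple sequestration, although the phosphatase could still contribute in the longer fragment.
5. **Check whether removing the suspected kinase site removes sensitivity.** Use matched cells and a kinase variant that still signals, since an inactive kinase cannot reveal suppression. Check an unrelated pathway that uses the phosphatase to detect general disruption.
6. **Make the decision.** If both contacts survive individually, the mutant supports making the knockouts. If one fails, record that suppression may require that contact, phosphatase binding or both, and seek a cleaner mutant first. With only the present blots, record that suppression depends on the substituted residue.

Qualitative pull-downs from overexpressing cells establish neither affinity nor direct contact. Measure binding with purified proteins if the decision depends on either.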